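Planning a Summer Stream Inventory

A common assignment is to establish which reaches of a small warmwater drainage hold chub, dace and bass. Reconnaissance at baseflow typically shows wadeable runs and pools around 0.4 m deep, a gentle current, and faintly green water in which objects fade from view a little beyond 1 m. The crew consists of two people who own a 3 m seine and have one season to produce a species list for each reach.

The telling detail is that all the targets swim in open water, where even a meter of visibility lets an observer identify them. The crew should therefore snorkel. Netting seems safer in green water, but its detection also falls with clarity, and it gains nothing from the moderate depth that helps a snorkeler. Across fairly clear streams, snorkeling often doubles or triples detections relative to a short seine.

Search 100 to 200 m of each reach in good light, moving upstream through all wadeable habitat at about 2 m per minute. Make at least two visits, measuring clarity, depth, velocity and temperature, and estimate per-visit detection p with an occupancy model. An occupied reach goes unrecorded after k independent visits with probability (1 − p)^k, so add visits until that risk is acceptable.

Few species have been evaluated. Check others by snorkeling and then seining the same reaches, especially bottom dwellers, for which the benefit may vanish. Capture remains appropriate below 1 m of visibility, in very shallow water, or when specimens are needed.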